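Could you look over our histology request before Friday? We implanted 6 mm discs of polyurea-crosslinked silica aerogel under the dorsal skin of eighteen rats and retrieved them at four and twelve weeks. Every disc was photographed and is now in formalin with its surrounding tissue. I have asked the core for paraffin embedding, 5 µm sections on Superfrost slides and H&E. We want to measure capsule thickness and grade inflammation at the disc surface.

Change the slide line to read, "Please use egg albumin-coated glass, with no substitutions." Your discs should embed and cut, but this aerogel tends to fall off Superfrost soon after staining begins. Poly-L-lysine and silane have the same weakness. You would be left with disc-shaped holes, and any surface cells carried away could make the inflammation look too mild. Albumin can retain the material all the way to the coverslip.

I would then proceed as follows.

1. Log each disc's size and condition from your retrieval records.
2. Order spare sections, since a hard disc may take several attempts to cut evenly.
3. Have the core stain one tissue section and one section of an unused disc, viewing both before dewaxing and after coverslipping. Retention rates are not established, so release the batch only if the aerogel stays put.
4. Give your scorer the coating details and the unused-disc slide, because the material takes up some stain by itself.
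5. Mark any missing disc or torn interface as not assessable, and score the intact tissue around it.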